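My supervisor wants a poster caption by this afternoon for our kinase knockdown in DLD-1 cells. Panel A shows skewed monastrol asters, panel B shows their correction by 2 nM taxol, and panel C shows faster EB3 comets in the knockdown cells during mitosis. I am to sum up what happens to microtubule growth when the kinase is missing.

With only A and B, I would leave direction open, because removing a protein that helps assembly can also give skewed asters that taxol corrects. Panel C settles the matter by measuring mitotic growth speed directly.

I will therefore use the standard interpretation: "Kinase depletion increases plus-end growth speed, accompanied by taxol-sensitive aster asymmetry." Labs do not all find the same relationship between these readouts, so it deserves checking in each cell line. Comparing A with C does that for ours, and the caption can go out today.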